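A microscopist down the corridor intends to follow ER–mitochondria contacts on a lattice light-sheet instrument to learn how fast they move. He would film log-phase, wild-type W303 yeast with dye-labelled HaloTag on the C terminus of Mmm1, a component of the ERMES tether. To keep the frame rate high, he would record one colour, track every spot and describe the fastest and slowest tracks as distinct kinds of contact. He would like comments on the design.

Some of the reported contact speeds would belong to objects that aren't contacts. About one in four W303 cells carrying C-terminally tagged Mmm1 has spots located away from mitochondria, with no ERMES partners detectable in them. This happens with more than one tag, and faster imaging cannot reveal a spot's relation to an unlabelled organelle. Whether these spots move differently is uncertain, but if they do, they could supply an entire fast or slow class. A normal average spot count would offer no protection, since the claim rests on individual tracks.

He should track the ERMES subunit Mdm12, tagged at its C terminus at the native locus. Its spots stay on mitochondria with partner subunits in log-phase, wild-type W303. It also has no obvious growth cost, whereas HaloTag on Mmm1 slightly impairs respiratory growth.

He should record a mitochondrial matrix marker as well, even at some cost in frame rate, and view tracks in the original slices because projections can create false overlap. I recommend building that two-colour strain before booking the instrument.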